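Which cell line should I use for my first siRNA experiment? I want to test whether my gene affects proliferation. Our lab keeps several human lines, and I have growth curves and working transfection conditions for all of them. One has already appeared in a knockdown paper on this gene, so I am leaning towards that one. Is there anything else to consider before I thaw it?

Pick the line by how much of your gene it expresses. Knockdowns do get published in lines with almost no baseline transcript. Normalized qPCR hides a faint starting signal, antibodies can cross-react, and off-target effects can slow growth.

For each candidate, gather control columns from the supplementary RNA-seq tables of several papers unrelated to your gene. Work out parts per million as 1,000,000 × your gene / the sum of protein-coding genes. Check that TBP, a modest housekeeping gene, shows up well in the same columns. If your gene is consistently under about one, favor another line, even over the published choice.

Now test the shortlisted stocks by intron-spanning qPCR, including positive, no-template and no-reverse-transcriptase controls. Calculate 2^−(Ct gene − Ct TBP). A result around 1/32 or lower, or a Ct in the mid-thirties, should give you pause. Confirm protein with a validated antibody, and start only once expression is convincing.

These cutoffs are approximate, and low RNA does not disprove the paper. Stocks differ, some rare transcripts matter, and some genes need a stimulus, so your own cells under assay conditions have the last word.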